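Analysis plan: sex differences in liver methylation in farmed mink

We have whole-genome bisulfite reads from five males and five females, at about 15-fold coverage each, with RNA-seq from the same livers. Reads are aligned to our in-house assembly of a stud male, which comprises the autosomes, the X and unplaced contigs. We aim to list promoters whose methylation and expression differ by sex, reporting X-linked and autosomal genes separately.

The standard pipeline groups genes by chromosome label and keeps sites covered in both sexes. However, a male assembly listing no Y can carry megabases of Y inside other chromosomes. The coverage filter would hide these blocks, while their transcripts would pass as male-biased X or autosomal genes. We will therefore establish linkage first.

1. We will scale each animal's bisulfite depth to its autosomal depth, retaining uncovered sites.
2. We will plot S = 1 − (mean female depth / mean male depth) along every chromosome, widening windows until autosomal values settle. Unplaced contigs with more than 40 CpG cytosines get one score each.
3. Scores below −0.5 will indicate X-specific sequence, −0.5 to 0.5 autosomal or pseudoautosomal sequence, and above 0.7 candidate Y. We will tune these limits against the histogram and the Sry scaffold, leaving intermediate scores unassigned.
4. Candidates must show coverage in all males, much less in all females, and male-specific PCR products.
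5. Confirmed blocks will be removed from both gene lists.

The cutoff can miss roughly a quarter to a third of Y fragments, so remaining genes with male-only expression will also be tested by PCR.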